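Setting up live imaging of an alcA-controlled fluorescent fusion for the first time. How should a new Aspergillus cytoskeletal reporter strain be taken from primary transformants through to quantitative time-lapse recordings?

I would purify and verify several independent transformants, then image at the lowest expression that gives usable signal with normal growth. Assuming A. nidulans, use an nkuA deletion recipient if possible, as it greatly improves targeting.

Pick about a dozen transformants and streak each to single colonies twice on selective medium. Confirm both integration junctions by PCR, sequence the fusion, and check copy number by Southern blot or qPCR, since tandem insertions raise expression. Freeze conidia from two or three correct strains in glycerol at minus 80°C. Establish whether the fusion is the only copy of the gene, because repression will then deplete the protein.

Carbon source controls alcA. For most fusions, start with minimal medium containing 1 to 2% glycerol, which gives moderate, derepressed expression, and use 1% glucose as the repressed control. Threonine or ethanol alone induces strongly, so titrate these in only if needed, and avoid yeast extract, which fluoresces. With Lifeact, even glycerol can give enough probe to stabilise actin cables, despite normal colony size. Start instead with 2% threonine plus 0.01% glucose, where the trace of repressor holds expression below the glycerol level. Your strain may need slightly different glucose, so check cable dynamics against a separate GFP-tropomyosin strain on 2% glycerol. For any reporter, compare germination, morphology and extension rate with the parent on the same medium, rejecting conditions that produce aggregates or static bundles.

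For imaging, seed roughly 10,000 to 50,000 conidia per ml in glass-bottomed dishes with the required supplements. Grow for 14 to 20 hours at 28°C, allowing for slower germination on glycerol, then equilibrate on the stage at that temperature for 30 minutes. Start with 100 to 200 ms exposures at low power, every one to two seconds for two minutes for microtubule dynamics. Actin cables and fast motor transport need shorter exposures and five or more frames per second. Check that tips extend equally fast before and after recording.

Keep medium, culture age and acquisition settings fixed, and record about 10 to 20 hyphae per strain on each of three days, treating days as replicates. If expression proves too variable, tag the gene under its native promoter instead.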